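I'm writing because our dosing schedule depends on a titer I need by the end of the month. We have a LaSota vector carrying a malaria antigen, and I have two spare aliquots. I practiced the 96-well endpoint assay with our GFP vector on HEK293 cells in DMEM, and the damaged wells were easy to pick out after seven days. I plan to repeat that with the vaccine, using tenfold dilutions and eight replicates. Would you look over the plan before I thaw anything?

I would switch to adherent Vero in serum-free VP-SFM. Your practice run shows only that the reporter visibly damages HEK293. The vaccine might round just a few cells, leaving you with a falsely low titer and doses larger than intended. DF-1 is a poor fallback because it may show no effect.

Put 15,000 Vero cells in each well in glutamine-supplemented medium. The following day, swap in 100 µL of each dilution with 1 µg/mL TPCK-trypsin, and include trypsin-only wells. Hold them at 37°C and look on days 4 and 7 for aggregates or gaps in the monolayer that those controls lack. Your aggregates may be smaller than the reporter's.

Find the last dilution with eight positives and take the log10 of its reciprocal. Add the positive fractions from that dilution onward, counting it too, then add 0.5. With your layout, that gives log10(TCID50/mL).

The evidence is narrow and does not separate cell effects from medium effects, so use your first aliquot for triplicate plates in both systems. Adopt whichever gives clear, early damage, the higher titer and healthy controls.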